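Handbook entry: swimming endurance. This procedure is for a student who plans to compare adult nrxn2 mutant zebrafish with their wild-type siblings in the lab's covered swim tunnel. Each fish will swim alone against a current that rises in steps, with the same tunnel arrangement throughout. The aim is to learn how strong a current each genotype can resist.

1. Use the covered arrangement alone. Enclosure can hide nrxn2 bottom-dwelling, so shoal-depth comparisons need both open and enclosed recordings, but preferred depth does not enter this measurement.
2. Match temperature and body size, since both affect performance.
3. Acclimatise each fish in gentle flow, so that it recovers from handling.
4. Raise the current in equal, timed steps until fatigue, using one stopping rule to keep scores comparable.
5. Treat each fish as a replicate, since each swims separately, and compare critical swimming speeds from this one tunnel.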